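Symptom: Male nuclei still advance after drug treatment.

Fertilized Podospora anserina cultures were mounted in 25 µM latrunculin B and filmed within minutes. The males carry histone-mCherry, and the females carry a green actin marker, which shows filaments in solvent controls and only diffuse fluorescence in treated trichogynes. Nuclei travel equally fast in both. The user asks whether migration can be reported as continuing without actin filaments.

Yes, the ordinary interpretation applies. Persistent movement is misleading when the drug leaves its target tracks standing. That happens with acute nocodazole in Podospora, where microtubule bundles withstand yeast doses and immediate removal takes about 350 µM. This experiment targets actin with latrunculin B, and the marker shows that the filaments have disappeared. Keep the dose, score whole recordings against the solvent controls, and report that migration continues without detectable actin filaments. Drug responses are not consistent across laboratories, so inspect the actin channel in each new batch.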